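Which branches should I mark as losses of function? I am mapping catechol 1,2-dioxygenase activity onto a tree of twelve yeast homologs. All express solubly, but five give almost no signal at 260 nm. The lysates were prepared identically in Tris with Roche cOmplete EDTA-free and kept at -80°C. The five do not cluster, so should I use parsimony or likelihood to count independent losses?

Recheck those five first, because either model would treat false negatives as evolution. Your inhibitor cocktail can remove over nine tenths of this activity, and freezing can destroy it. That evidence comes from one yeast enzyme, so test yours; active relatives may simply be less sensitive. Grow new cells, lyse half with cocktail and half without, and assay promptly, unfrozen and without EDTA. Then dose some cocktail-free extract, matching the earlier concentration and contact time. Recode as functional any homolog that works until dosed. Consider iron loading or lost function only for those still inactive.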